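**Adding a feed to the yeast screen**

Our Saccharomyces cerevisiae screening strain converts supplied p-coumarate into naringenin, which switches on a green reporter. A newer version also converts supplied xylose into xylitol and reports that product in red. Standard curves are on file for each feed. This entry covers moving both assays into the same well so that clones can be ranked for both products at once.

1. Titrate both feeds in the new strain and follow growth, because saturation or toxicity can conceal changes.
2. Above all, read both colors per cell in replicate cultures given nothing, p-coumarate (A), xylose (B), and both. A feed that gives no signal itself can still amplify another, even without becoming the ligand.
3. Compute E = (F_AB − F_B)/(F_A − F_none) for green, and swap A and B for red. Independent feeds give 1 within replicate error.
4. If E deviates, lower the co-feed progressively and retest with one sensor, to check dose dependence and reporter involvement.
5. Delete any suspected linking enzyme, repeat all four conditions and recalibrate both sensors, since carbon may be redirected. The model is Corynebacterium glutamicum ΔcatB, where 0.1 mM quinate strengthens the muconate signal from benzoate and removing qsuB abolishes that boost. This narrow precedent cannot predict the outcome in yeast.
6. Verify leading clones by chromatography, because extra light need not mean extra product.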